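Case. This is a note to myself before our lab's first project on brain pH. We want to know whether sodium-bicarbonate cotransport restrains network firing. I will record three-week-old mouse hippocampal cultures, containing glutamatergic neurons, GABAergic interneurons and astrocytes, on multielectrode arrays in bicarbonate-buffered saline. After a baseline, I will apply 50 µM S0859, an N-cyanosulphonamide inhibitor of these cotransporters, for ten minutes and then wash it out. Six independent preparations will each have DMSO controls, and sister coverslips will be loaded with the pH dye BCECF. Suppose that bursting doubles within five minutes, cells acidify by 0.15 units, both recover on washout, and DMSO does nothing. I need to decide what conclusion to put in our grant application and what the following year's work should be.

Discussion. Your imagined result invites the reading that cotransport restrains firing, so start by asking whether its two halves fit together. Intracellular acidification usually dampens hippocampal excitability, yet here bursting doubles. That is possible if interneurons are preferentially silenced, or if astrocytes stop buffering extracellular pH, but it needs an extra step you have not measured. The acidification could even be a consequence of firing, since active neurons acidify.

Solvent effects and culture deterioration are poor explanations, given the DMSO controls and recovery. Six preparations make chance unlikely. None of this establishes the target, however, because a reversible action on another protein would pass every one of those checks.

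Is such an action plausible? I know that S0859 also inhibits monocarboxylate transporters, which could acidify cells by trapping lactate, although impaired fuel supply is not an obvious route to more bursting. A closer match is disinhibition. Your cultures contain GABAergic interneurons, and partial block of GABA-A receptors characteristically produces rapid, reversible bursting. A lipophilic compound at 50 µM could well do that while separately changing pH. This is my suspicion, and your data would neither establish nor exclude it.

Repeating the recording without bicarbonate would not settle the matter, because that changes buffering and GABA responses together. It is more decisive to apply GABA to voltage-clamped neurons, or preferably excised patches, with and without S0859, using bicarbonate-free solutions with strongly buffered pH and fixed chloride. A reduced conductance there would point to action on the receptor. This should take weeks, so do it before submitting.

In the application, I would write that S0859 reversibly increases bursting and acidifies hippocampal cultures, and that a role for cotransport remains a hypothesis. I am confident the evidence supports no more than that. Build the year around knocking down the candidate transporters in neurons and astrocytes separately, asking whether their loss reproduces the bursting and removes the drug's effect. Commit to a pH mechanism only if it does.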